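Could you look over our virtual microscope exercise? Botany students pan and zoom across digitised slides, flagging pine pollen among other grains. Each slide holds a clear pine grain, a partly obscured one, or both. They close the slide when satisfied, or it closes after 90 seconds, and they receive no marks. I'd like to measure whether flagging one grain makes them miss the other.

Start with what students believe a slide can hold. If you explain that each has at least one pine grain, they will pan until they get one and then feel entitled to leave. That improves their results on single-grain slides, your reference, while doing little for two-grain slides. The apparent penalty increases although second-grain detection is no worse.

Brief them with "There are at most two pine grains, and there may be none." Supply some pine-free slides and allow closing with nothing flagged.

Build the reference slides by digitally replacing each pine grain in turn with another species, and distribute the copies across blocks. Each student's penalty is their clear-only hit rate times their obscured-only hit rate, minus their rate of flagging both. Present those components alongside your briefing.

The evidence for this is narrow and may not transfer exactly to microscopy, so run a pilot. Compare viewing times for missed and found single grains, entering 90 seconds for automatic closures. If students rarely close an unflagged slide themselves, revise the briefing and controls.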